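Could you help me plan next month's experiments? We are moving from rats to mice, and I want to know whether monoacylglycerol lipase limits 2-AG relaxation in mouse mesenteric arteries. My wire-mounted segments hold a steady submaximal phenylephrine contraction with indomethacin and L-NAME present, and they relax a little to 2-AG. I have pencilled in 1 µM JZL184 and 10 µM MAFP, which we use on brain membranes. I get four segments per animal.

Change those concentrations first. In rat mesenteric arteries, JZL184 above 300 nM and MAFP above 30 nM may cause relaxation themselves, and yours are about 3 and 300 times those levels. You could mistake fading tone for protection of 2-AG. The rat limits are poorly documented and mice may tolerate more, so find your own ceiling.

1. Begin at 300 nM JZL184 and 30 nM MAFP, with 40 minutes of incubation. Both are covalent, so blockade grows as you wait. That is enough for potentiation in rats.
2. Spend your first preparations on inhibitor-only runs. Assign one segment to each drug and one to each matched vehicle, contract them, and record for as long as a curve takes. If a drug weakens tone, reduce it and retest. Do not compensate with phenylephrine, which leaves the interference in place.
3. At the accepted concentrations, add 2-AG cumulatively from 1 nM to 10 µM. Percentage relaxation is 100 × (contracted tension − current tension)/(contracted tension − baseline tension).
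4. Analyse pEC50 if you reach plateaus, and area under the curve if you do not.
5. Look for agreement between the drugs, as MAFP hits several hydrolases. Repeat with anandamide, which should not be enhanced.
6. Test the pathway with 3 µM capsazepine, or 10 µM capsaicin for 30 minutes followed by washout. Either should remove most of the response if it depends on sensory nerve TRPV1, as in rats. Relaxation that survives capsaicin could come from arachidonic acid, the hydrolysis product.
7. If you see no potentiation, extend the incubation or check the enzyme before increasing the dose. Incubate arterial homogenate with 1 µM deuterated 2-AG for 20 minutes, then quantify the remaining 2-AG plus 1-AG by mass spectrometry. Effective inhibition should preserve substrate relative to vehicle.

Repeat step 2 whenever you change vessel or constrictor.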